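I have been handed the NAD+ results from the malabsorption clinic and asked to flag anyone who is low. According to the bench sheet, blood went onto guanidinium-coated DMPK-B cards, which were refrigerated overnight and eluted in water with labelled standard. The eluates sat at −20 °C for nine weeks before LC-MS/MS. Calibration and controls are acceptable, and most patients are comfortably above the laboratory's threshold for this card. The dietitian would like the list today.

Nine weeks frozen in water makes me pause. With untreated or detergent-coated cards, that can push NAD+ up by half to well over double, probably through enzymes that are still active, and I could not clear anyone on a high value. These spots were on guanidinium cards, though, and that coating prevents the increase even in water eluates. One night in the refrigerator should also have cost little on the card. I have no reason to adjust the numbers or recall patients. I will apply the normal threshold, flag those beneath it and send the list.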